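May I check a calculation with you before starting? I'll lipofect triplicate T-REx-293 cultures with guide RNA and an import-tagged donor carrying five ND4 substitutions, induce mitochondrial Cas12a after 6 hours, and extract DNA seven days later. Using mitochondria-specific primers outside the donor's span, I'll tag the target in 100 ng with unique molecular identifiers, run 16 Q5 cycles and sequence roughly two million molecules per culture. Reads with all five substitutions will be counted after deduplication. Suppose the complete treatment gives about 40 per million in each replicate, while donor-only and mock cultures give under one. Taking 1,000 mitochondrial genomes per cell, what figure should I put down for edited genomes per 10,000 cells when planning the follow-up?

If the follow-up failed despite clean controls, the counted molecules would most plausibly have acquired their substitutions after extraction. Random errors cannot account for that. Even at a pessimistic one error per thousand bases, five specified changes would coincide less than roughly once in 10^15 molecules, and they would appear equally in the mock.

The step the controls cannot fully see is copying of cut DNA in the presence of leftover donor. A strand ending at a Cas12a break could extend on the donor, then finish on another mitochondrial template, acquiring all five substitutions and both outside primer sites. Donor-only cultures lack that break. They do, however, contain donor alongside sheared, nicked and incompletely copied templates, and still give under one per million. Cut ends would have to raise this background more than fortyfold. That is unlikely after seven days, because transfected guide and donor decay and are diluted, while linear mitochondrial DNA is rapidly degraded. Calling a consensus within each identifier family further suppresses chimeras formed during later cycles.

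The input also supports the count. A 100 ng sample represents roughly 10,000 to 15,000 cells, or 10 to 15 million mitochondrial genomes, so two million distinct molecules is feasible and would contain about 80 positives.

At 1,000 genomes per cell, 10,000 cells contain ten million genomes, and 40 per million gives a planning figure of about 400 edited genomes per 10,000 cells. Background contributes fewer than ten. This is 0.004% of genomes and need not mean 400 edited cells, since one cell may carry several copies.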